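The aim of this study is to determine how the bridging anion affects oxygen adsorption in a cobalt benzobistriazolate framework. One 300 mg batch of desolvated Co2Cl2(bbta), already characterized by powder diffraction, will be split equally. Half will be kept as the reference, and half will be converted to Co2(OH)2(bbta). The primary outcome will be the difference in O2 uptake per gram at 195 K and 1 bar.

Uptake values come from dividing adsorbed gas by total sample mass, so nonporous byproducts lower them proportionally. Because the literature KOH exchange can introduce Co(OH)2, we will use excess weak base. The 150 mg portion will receive three 24-hour treatments at room temperature, each in 150 mL of fresh 1 M aqueous ammonia, before washing and activation. Laboratories do not all agree on the outcome, so we will compare uptakes only after chlorine analysis confirms exchange and both diffraction and CHN analysis support bulk purity.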